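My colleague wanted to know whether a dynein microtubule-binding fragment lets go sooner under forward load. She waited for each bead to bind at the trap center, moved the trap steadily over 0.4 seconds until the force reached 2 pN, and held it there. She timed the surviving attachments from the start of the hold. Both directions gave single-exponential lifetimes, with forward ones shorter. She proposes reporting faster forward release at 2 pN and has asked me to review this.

A bond's lifetime at a given force can depend on how that force was reached. When a trap jumps almost instantly, the resulting spike may alter the bond and create an asymmetry absent under gentle loading. Here, however, force rose from zero to 2 pN in 0.4 seconds. That is 5 pN/s, already the pace of a slow ramp, so there was no spike to investigate. She should proceed as planned, taking each rate as the reciprocal of the mean hold time and reporting the forward-to-backward ratio with a bootstrap interval.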